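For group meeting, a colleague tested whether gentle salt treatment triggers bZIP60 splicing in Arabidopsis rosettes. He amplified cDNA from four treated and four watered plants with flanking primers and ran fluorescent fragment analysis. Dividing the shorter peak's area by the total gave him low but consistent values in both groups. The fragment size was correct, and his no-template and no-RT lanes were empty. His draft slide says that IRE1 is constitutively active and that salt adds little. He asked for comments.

The slide's conclusion does not yet follow, because nothing shows what unspliced template gives by itself. It can give a reproducible, correctly sized short peak, probably caused by the double hairpin during PCR. That could account for the signal in both groups. His empty lanes had no amplifiable unspliced template, so they could not expose it.

He should repeat the PCR with genomic DNA replicates, adjusted to roughly the rosettes' unspliced input. Primers, polymerase, cycling and capillary run must be shared. This is the most important change, because genomic DNA contains no spliced molecules and its short peak measures the error. There is no established percentage he could subtract instead. IRE1 double mutant cDNA, if obtainable, would also cover errors from reverse transcription.

Next he should run template dilutions, since a saturated long peak would inflate his ratios. If both peaks are linear together, he can take f = S / (S + U) from the spliced and unspliced molar signals, and b likewise from genomic DNA. Any slower third peak is probably heteroduplex and should be split equally between the forms. The corrected percentage is 100 × (f − b) / (1 − b).

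If the long peak saturates whenever the short one is measurable, he needs copies. He should carry a series of in vitro transcribed spliced RNA, initially about 1 to 1,000 copies, through the same procedure and fit its linear range. He then multiplies interpolated copies by the cDNA dilution factor, divides by micrograms of input RNA, and subtracts genomic background on that scale.

Finally, he should place the detection limit at the background mean plus three standard deviations, applied before subtraction. A DTT-treated sample must clear it easily, and the mutant should correct to about zero. Plants below it should be labeled "no splicing detected above background," without claiming that IRE1 is completely inactive.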